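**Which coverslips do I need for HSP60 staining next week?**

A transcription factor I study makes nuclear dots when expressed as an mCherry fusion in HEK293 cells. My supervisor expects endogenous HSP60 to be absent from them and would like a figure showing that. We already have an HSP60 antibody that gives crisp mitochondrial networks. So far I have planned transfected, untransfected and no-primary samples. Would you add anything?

**Top answer**

Add cells expressing GFP-HSP60 without its mitochondrial import signal, and stain them with that very antibody in your first run. Keep its epitopes in the construct. You need dots that visibly contain HSP60, because an antibody that works elsewhere may miss its target inside them. Staining the mCherry tag would check entry but overlook masked HSP60 epitopes.

Transfect the fusion with and without your factor, process everything identically, and detect in far-red. Pick dots by GFP and compute the background-subtracted dot-to-nucleoplasm ratio in green and far-red. Include faint cells, verify that diffuse fusion gets stained, and expose endogenous samples separately.

Matching enrichment in your factor's dots lets you report a negative as "no detectable enrichment". Green enrichment alone leaves the question open, so change the staining conditions and retest. If the dots never turn green, the antibody is still untested there. Green dots do not themselves establish native recruitment or binding.

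Evidence for such misses is limited to one antibody in one cell line, so yours may well pass.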